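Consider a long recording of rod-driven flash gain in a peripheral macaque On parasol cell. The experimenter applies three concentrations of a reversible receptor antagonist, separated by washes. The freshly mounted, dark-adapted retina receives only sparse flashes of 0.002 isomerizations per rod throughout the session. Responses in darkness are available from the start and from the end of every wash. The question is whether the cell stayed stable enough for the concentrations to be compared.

Use the repeated dark responses as the stability check. Subtract each trial's preflash baseline, divide by flash strength and compare each wash with the opening block. Persistent differences beyond trial-to-trial uncertainty indicate drift or incomplete washout.

This comparison becomes misleading when adapting backgrounds intervene, because exposure appears to weaken the circuit's suppression of small dark responses, inflating later gain. Such experiments need dark measurements first and a recurring dim reference background. Here the tissue never saw a background and flash strength stayed fixed, so the dark blocks are directly comparable.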